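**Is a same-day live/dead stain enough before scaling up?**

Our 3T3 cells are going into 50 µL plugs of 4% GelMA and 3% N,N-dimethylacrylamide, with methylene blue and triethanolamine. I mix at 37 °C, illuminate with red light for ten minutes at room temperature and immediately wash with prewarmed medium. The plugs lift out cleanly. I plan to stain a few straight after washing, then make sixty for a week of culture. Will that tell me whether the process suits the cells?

**Best answer**

A same-day stain could overstate survival, because injured cells may not die until the next day. Your likeliest source of injury is unreacted dimethylacrylamide (DMA). Most of it can still be free in a plug firm enough to lift, and a room-temperature cure can cost you half the cells or more. Prompt warm washing falls short because DMA takes time to diffuse out and is much more toxic when warm.

**Cure and wash at 4 °C, and warm the plugs last.**

1. Reduce DMA to 2% or less. Set the lamp up in a 4 °C enclosure, and prechill the moulds and medium.
2. Dissolve the GelMA warm. Use cell-free ink to learn how far you can cool it and still pipette.
3. Harvest cells for each batch as you need them, since hours of waiting hurt even on ice. Mix them into the cooled ink and cast promptly.
4. Illuminate at 4 °C, starting with ten minutes at 625 nm and about 44 mW/cm². The reaction is slower in the cold, and chilled gelatine can look cured when it isn't. If a cell-free plug melts within an hour at 37 °C, lengthen the exposure.
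5. Wash once or twice at 4 °C, for ten minutes each, with about 3 mL per plug. Thicker pieces may need longer.
6. Change the medium, then incubate.
7. Stain on days 0, 1 and 7, and look for spreading. Viability may dip by roughly a third on day one and still recover.

Before making sixty, standardise the chilling time and measure stiffness, since precooling stiffens some GelMA formulations.

Support for this comes from one fibroblast line and one chemistry, and the separate benefit of cold washing is untested. Check it against a few room-temperature plugs, and measure their stiffness too.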